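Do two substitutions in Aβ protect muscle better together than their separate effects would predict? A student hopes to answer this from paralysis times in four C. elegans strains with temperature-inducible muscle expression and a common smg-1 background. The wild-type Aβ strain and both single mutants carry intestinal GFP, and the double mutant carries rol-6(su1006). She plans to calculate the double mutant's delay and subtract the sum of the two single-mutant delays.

Write the time to half paralysis approximately as T50 = B + C + M, for run baseline, construct effect and marker effect. Rollers paralyze later than intestinal GFP worms despite moving abnormally, so M(Roller) exceeds M(GFP). Subtracting the GFP reference from the double mutant leaves C + M(Roller) − M(GFP), and that surplus would masquerade as synergy. Subtracting a concurrently assayed Roller expressing wild-type Aβ cancels both B and M. She should add that reference and calculate every delay within a marker before testing additivity. Few strains underpin the marker effect, so no borrowed value can replace this control.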